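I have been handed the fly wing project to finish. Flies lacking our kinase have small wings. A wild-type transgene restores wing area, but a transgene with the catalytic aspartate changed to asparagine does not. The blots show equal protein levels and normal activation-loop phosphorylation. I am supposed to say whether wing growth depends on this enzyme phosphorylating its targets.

The whole argument rests on a single substitution. My blots cannot tell me whether it also disturbed ATP binding, and with it a shape that partners recognize. In PKCα, D463N is primed yet binds ATP over a thousandfold more weakly than wild type and is regulated abnormally, while the equally inactive D463H mimics or exaggerates wild type.

I therefore need another inactive allele, chosen by measurement. I will purify candidates, confirm inactivity, titrate ATP and ADP, and estimate occupancy as [ATP]/([ATP] + Kd). Then I will check turnover and localization in wing discs, and score wings for each allele beside wild type and empty vector at matched protein levels. The mutant regulated most normally gets the most weight.

Any rescue would make catalysis dispensable here, although overgrowth at native expression would make me suspect a bypass. If all fail, I will seek confirmation by acute inhibition. Findings on such allele differences vary between labs, so I must check in flies. Today I can write only that this transgene failed to rescue.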